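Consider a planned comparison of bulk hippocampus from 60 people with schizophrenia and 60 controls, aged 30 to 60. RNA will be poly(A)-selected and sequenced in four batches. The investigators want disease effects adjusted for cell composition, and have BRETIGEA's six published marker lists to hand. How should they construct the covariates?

Indicators selected in one setting are here being asked to work as a group in another. Whether they still vary in concert cannot be seen from their combined score, which an estimator supplies regardless.

In aged cortex, the oligodendrocyte progenitor (OPC) list fails in this way, for no established reason. Its markers correlate at about 0.1, against 0.4–0.8 for the rest, and give unstable estimates. In younger hippocampus this is only a suspicion, but if it holds, an OPC term would offer a correction in name only.

The investigators should therefore begin with the other five types as their provisional set and examine all six. They should calculate median pairwise correlations among the top 100 markers, then compare estimates from 100 random subsets of 50 of the top 500 (25 of 250 for OPCs). Any type with correlations near 0.1 and poorly agreeing estimates is excluded. OPCs earn a place if they reach roughly 0.4 and hold steady.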